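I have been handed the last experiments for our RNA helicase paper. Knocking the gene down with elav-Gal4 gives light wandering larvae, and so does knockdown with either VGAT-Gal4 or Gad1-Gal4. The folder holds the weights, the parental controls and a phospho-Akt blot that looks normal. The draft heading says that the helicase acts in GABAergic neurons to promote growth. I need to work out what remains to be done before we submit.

I should test the insulin-producing cells (IPCs), then subtract them from VGAT-Gal4. Our two drivers look like replicates, but the common lines label different larval populations, each only partly GABA-positive. VGAT-Gal4 includes the growth-regulating IPCs and Gad1-Gal4 does not, so they could lower weight through separate neurons. The blot cannot settle this, because IPCs appear able to affect size independently of insulin-like peptides.

First I will stain reporter crosses for Ilp2 and GABA at the age when weights diverge, and try knockdown with Ilp2-Gal4. Then I will run VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, weighing each sex against matched controls. Full rescue would implicate IPCs, partial rescue would suggest several sites, and none would point elsewhere. Subtraction is unproven with this driver, so I must confirm that the IPCs lose reporter expression.

If Ilp2-Gal4 and Gad1-Gal4 each give part of the elav-Gal4 effect, I will combine them to see whether they approach it. Meanwhile, our heading becomes "required in Gad1-Gal4-expressing cells".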